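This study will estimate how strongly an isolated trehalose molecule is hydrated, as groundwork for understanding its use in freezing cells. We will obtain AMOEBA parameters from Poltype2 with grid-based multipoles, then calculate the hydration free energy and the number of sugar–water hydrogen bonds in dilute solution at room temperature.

We will run otherwise identical models with hydroxyl oxygen quadrupoles at 70% and 100% of their gas-phase values. In glucose, this workflow's 70% default underestimates favourable hydration by around 4–5 kcal/mol against the usual, unsettled reference, so 100% is preferred for dilute work. That preference needs testing for trehalose, with its 1↔1 linkage. Full values also worsen concentrated glucose diffusion, so any extension past 0.5 mol/kg will include a comparison with experimental diffusion. We will adopt whichever model better reproduces independent dilute trehalose data, including NMR couplings and osmotic coefficients.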